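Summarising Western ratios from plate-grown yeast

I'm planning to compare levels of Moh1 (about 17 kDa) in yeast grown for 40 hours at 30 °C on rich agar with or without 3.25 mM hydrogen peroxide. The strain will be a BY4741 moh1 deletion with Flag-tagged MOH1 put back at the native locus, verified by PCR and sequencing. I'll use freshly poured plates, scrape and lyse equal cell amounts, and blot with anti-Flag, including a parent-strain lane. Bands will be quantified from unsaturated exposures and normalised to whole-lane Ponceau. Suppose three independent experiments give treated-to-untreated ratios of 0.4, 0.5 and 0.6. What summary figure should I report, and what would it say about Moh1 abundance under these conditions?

These values are ratios, so they are best averaged on a log scale, where a halving and a doubling count equally. That makes the geometric mean the natural summary. The choice matters when ratios are widely spread, but yours are close together: the geometric mean is the cube root of 0.4 × 0.5 × 0.6, or 0.49, against an arithmetic mean of 0.50. The conclusion is the same either way.

For the uncertainty, the log2 ratios are −1.32, −1.00 and −0.74, with a mean of −1.02 and a standard deviation of 0.29. With two degrees of freedom, the 95% confidence interval converts back to about 0.30 to 0.82. This excludes 1, supporting a decrease, although three experiments leave its size fairly loosely defined. Plot all three points alongside the summary.

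Your design supports reading this as a change in abundance. The tagged gene is at its native locus, the parent lane identifies nonspecific anti-Flag bands, and the exposures are unsaturated. Whole-lane Ponceau also avoids relying on a housekeeping protein that might itself respond to peroxide. The measurement describes Moh1 as a share of total extracted protein at the 40-hour harvest. It is the net outcome of growing on peroxide plates, including any effect on growth state, and does not distinguish reduced synthesis from faster degradation.

You could report: “After 40 hours on rich agar prepared with 3.25 mM hydrogen peroxide, Flag-Moh1 abundance relative to total protein was about half that of untreated cells (geometric mean ratio 0.49, 95% CI 0.30–0.82, three independent experiments).”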